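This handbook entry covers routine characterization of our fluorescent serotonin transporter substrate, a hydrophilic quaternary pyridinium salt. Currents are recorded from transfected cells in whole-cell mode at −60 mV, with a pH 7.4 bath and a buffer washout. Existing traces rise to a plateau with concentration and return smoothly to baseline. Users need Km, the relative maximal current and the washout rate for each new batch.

The quaternary nitrogen is permanently charged. Lipophilic amines need pH 5.5 and a blocker chase because their neutral forms enter cells, leak back and rebind. This probe has no such form.

1. Keep pH 7.4, because acidification cannot alter its charge.
2. Normalize to 10 µM serotonin to correct for expression, then fit I = Imax·C/(Km + C).
3. Wash with buffer and fit one exponential. Call it current decay, since transporter cycling can limit it.
4. Check your traces against same-cell serotonin, because labs report mixed washout results.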